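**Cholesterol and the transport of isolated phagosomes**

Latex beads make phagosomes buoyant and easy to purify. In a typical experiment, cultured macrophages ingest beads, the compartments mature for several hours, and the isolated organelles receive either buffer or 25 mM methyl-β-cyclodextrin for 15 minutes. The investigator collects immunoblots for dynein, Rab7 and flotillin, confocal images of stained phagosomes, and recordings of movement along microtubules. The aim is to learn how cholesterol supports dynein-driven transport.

A motor can remain on a membrane after its recruiter has left. Brief cholesterol extraction releases approximately half of a late phagosome's Rab7 and flotillin, whereas dynein persists in a less clustered state. Normalizing to either marker consequently produces a spurious doubling, even as transport declines.

The proper denominator is the organelle. Equalize samples using optical density at 600 nm and a bead standard curve, then quantify each protein independently within its linear range. Verify extraction with filipin. Because the evidence differs among laboratories, establish retention with your own dose series.

Next, assess arrangement from blinded circumference traces of at least 20 phagosomes per condition. Dispersal lowers the standard deviation along a trace while preserving its mean.

Assess function through motile fraction, speed and stall duration at matched force in an optical trap, with treated motor-coated beads controlling for direct inhibition. Attributing a defect to dispersal requires a further treatment, such as purified lipophosphoglycan, that is verified to scatter clusters while sparing cholesterol, Rab7 and dynein.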